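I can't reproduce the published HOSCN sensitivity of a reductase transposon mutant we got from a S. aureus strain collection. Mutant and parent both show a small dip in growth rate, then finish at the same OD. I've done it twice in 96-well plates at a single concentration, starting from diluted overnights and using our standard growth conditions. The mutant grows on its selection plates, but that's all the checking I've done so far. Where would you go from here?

I'd run a dose range in the exact published medium next. A small dip in both strains suggests too little HOSCN stress to separate them. These are the causes I'd consider, in order:

- The effective dose may be low, because HOSCN decays. Make it fresh, keep it on ice, remove residual peroxide with catalase and quantify with TNB at 412 nm. Try twofold steps from 25 to 800 µM, plus untreated controls.
- The inoculum or readout may hide the difference. Cells from overnights tend to be stress tolerant, so use washed mid-log cells at the published density, or OD600 0.05. Read every 10 minutes and compare time to a threshold OD, since both strains can catch up once the oxidant is gone.
- Your medium may blunt the effect. A dose that stalls S. aureus in LB can do little in RPMI, despite RPMI's low thiol content. This may vary by strain, so if you use anything other than LB, run LB alongside with the same HOSCN batch.
- The mutant may be wrong or mixed, as selection only confirms the marker. Before the next plate, restreak and PCR single colonies across the insertion site and one transposon junction, alongside the parent. Check the position too, since an insertion near the gene's end can leave activity.

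If a verified mutant still matches its parent across doses that span no effect to full inhibition, try a CFU time course in buffer and ask the authors for their strain pair to run alongside yours.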